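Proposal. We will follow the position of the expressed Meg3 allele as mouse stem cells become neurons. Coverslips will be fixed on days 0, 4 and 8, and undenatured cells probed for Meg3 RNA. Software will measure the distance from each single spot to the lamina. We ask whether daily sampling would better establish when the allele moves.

Review. The schedule depends on a released molecule standing in for its origin. Such molecules can gather elsewhere, and then their location says little about who made them. In single-cell secretion assays, antibody crosses the shared liquid into other cells' capture particles, giving false positives.

Here, a change in where Meg3 RNA accumulates could be dated as the day the gene moves. That is only a suspicion. In fetal pig muscle, most single H19 spots are distant from both loci, probably through migration, whereas MEG3 spots stay close. Neither settles the matter for mouse neurons.

Until spots are shown to coincide with the locus, this time course describes RNA position alone. Before adding days, run RNA–DNA FISH at the three existing stages. Develop with tyramide, denature, hybridize a second-colour locus probe, and report the fraction of spots within a resolution-based cutoff, such as 1 µm. If they consistently adjoin a locus, sample daily and measure from its DNA signal. If many are distant, replace the tag first.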